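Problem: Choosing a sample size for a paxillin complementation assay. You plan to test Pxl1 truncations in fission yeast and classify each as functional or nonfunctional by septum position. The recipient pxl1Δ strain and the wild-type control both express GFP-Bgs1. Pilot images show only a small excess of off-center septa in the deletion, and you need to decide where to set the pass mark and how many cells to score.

Likely cause of the narrow range: GFP-Bgs1 partially suppresses the ring sliding and septation defects of pxl1Δ. The control's septa are already centered, so sharing the tag does not cancel this effect. Your pilot probably understates what Pxl1 does, and an inactive truncation could look nearly functional. Counting more cells cannot restore the lost range.

Remedy: Recalibrate before setting the pass mark.

1. Grow wild type and pxl1Δ, each with and without GFP-Bgs1, keeping other markers identical. Stain replicate cultures with Calcofluor White.
2. Measure cell length L and the distance d from septum to nearest tip. Score a septum as misplaced when 100 × (L/2 − d)/L exceeds 10.
3. Subtract the untagged mutant-control gap from the tagged gap. A negative result, judged with its confidence interval, indicates suppression. Check this yourself, since the evidence rests on one construct.
4. Base the pass mark and sample size on the untagged pair, expecting roughly a third of mutant septa to be misplaced and almost none in wild type.
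5. Test the truncations with Bgs1 untagged, alongside full-length Pxl1 and an empty vector.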